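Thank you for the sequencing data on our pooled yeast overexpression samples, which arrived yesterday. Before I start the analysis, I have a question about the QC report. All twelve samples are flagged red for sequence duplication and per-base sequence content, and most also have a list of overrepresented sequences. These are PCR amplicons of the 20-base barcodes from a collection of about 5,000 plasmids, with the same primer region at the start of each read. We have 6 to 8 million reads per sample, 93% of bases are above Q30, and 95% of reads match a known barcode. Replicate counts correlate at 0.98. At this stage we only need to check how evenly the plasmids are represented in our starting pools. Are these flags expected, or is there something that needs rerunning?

Yes, these flags are expected, and nothing needs rerunning. The QC thresholds assume randomly fragmented genomic DNA, so good barcode libraries routinely fail them.

- Duplication is high because 6 to 8 million reads cover only about 5,000 barcodes, giving roughly 1,200 to 1,600 reads each.
- Per-base content is skewed because every read begins with the same primer region.
- Overrepresented sequences are listed once they exceed 0.1% of reads, which is only five times the average barcode's share.

Your Q30, barcode matching and replicate correlation all indicate good data, with ample depth for checking evenness.

Trim the constant region and count the barcodes, allowing one mismatch where the assignment is unambiguous. Do not deduplicate, because the repeated reads are your measurement. Build the table from the full collection list so that missing plasmids appear as zeros, then convert to counts per million to compare samples.

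For each starting pool, plot a histogram of log counts and calculate the following:

- Find the fraction of expected barcodes detected, and the fraction with at least 50 to 100 raw reads, which is a reasonable floor for following depletion later.
- Take the ratio of the 90th to the 10th percentile count. Below about 10 is a common rule of thumb for an acceptably even pool.
- Check the share of reads taken by the top 1% of barcodes, which reveals a few dominant clones.

Barcodes that are low in every replicate usually reflect scarce clones or a mutated barcode or priming site. If a plasmid you care about is absent, look through the frequent unmatched reads before writing it off, since the reference barcode may be wrong. Keep the list of low-count plasmids so you can exclude them from later fold-change calculations, where they would produce noisy hits.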